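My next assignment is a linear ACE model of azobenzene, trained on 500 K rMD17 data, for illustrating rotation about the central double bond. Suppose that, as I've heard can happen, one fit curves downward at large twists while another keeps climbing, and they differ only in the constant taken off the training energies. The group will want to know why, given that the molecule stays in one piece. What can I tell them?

I can be definite about what happens. With the mean energy removed, ACE predicts an unphysical drop beyond the sampled dihedrals. With isolated-atom energies removed, it behaves sensibly much further and runs somewhat above DFT. The one-body term causes the difference, but how it acts on this torsion is unresolved.

I'm tempted to say that isolated-atom terms get the fully separated limit right. They do, by construction. Together with body ordering and regularization, that might explain the similar benefit for ethanol's O–H stretch, though any large offset might reshape a regularized fit in the same way. In my twist no atoms separate, so I won't offer that story as the answer.

Choosing a fit doesn't require the mechanism. I'll compute lone C, H and N atoms at the dataset's settings, fix the one-body terms to them, and train on forces plus the energy left after subtracting every atom's contribution, with no further centering. I'll compare about ten DFT points along the rotation. The test error will be slightly worse, and I'll accept it.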